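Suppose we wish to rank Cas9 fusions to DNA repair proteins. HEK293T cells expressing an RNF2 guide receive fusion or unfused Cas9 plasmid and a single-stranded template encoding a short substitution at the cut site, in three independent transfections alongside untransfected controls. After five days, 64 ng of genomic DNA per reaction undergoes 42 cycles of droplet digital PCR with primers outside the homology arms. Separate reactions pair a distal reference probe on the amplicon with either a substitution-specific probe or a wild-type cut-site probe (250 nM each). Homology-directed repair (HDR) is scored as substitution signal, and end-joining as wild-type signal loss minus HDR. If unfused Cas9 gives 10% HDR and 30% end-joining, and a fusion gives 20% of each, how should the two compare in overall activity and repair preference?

I first wonder what leftover template does besides directing repair. It carries the substitution, so it could bind the substitution probe or prime on wild-type DNA. However, it lacks both primer sites and cannot amplify exponentially by itself. After five days of degradation and dilution, followed by extraction, it should be far too scarce to tie up 250 nM probe. Occasional copying onto an amplicon would tend to give late, weak signal, and both constructs receive the same donor, so I can't see it creating a ten-point difference.

Next I consider the DNA load. Roughly 19,000 genome copies in a standard reaction gives about 0.8 copies per droplet, so edited and wild-type alleles will often share a droplet. Simply counting droplets would understate wild-type loss, but the usual Poisson concentration for each probe handles this. The 42 cycles bring droplets to endpoint without changing their starting occupancy.

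Then I check what the probes miss. A substitution at the cut site should prevent wild-type probe binding, just as an indel does, so subtracting HDR is correct. Deletions that remove a primer site lose the reference too and go uncounted. To double apparent HDR by that route alone, the fusion would have to remove about half of the otherwise countable alleles, which is unlikely and would not by itself explain the fall in end-joining.

I would therefore read the numbers as they stand. Both constructs edit 40% of amplifiable alleles, so their overall editing activity is the same. The fusion doubles HDR from a quarter to half of all edits, moving the ratio of HDR to end-joining from 1:3 to 1:1. It ranks higher for precise repair, with a threefold shift in preference.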